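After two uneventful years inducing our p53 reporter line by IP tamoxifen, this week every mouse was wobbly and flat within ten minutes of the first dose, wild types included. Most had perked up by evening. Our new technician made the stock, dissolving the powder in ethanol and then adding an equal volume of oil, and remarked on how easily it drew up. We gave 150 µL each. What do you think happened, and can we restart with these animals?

Your mice were almost certainly drunk. Half of each dose was ethanol, and 75 µL is about 2.4 g/kg in a 25 g mouse, enough to cause ataxia and sedation within minutes. It also explains the runny stock. Ask the technician whether an evaporation or dilution step was missed.

You can probably reuse those that recover fully, but 50% ethanol irritates the peritoneum, so I'd proceed as follows.

1. Stop dosing, tell the vet and record the incident. Provide warmth and wet mash. Any mouse still flat needs assessment now.
2. Rest them for a week with daily weights, watching for hunching, a swollen belly or scant droppings. Withdraw any with these signs.
3. Remake the stock at 20 mg/mL in corn oil, shaking at 37°C in the dark for several hours or overnight. If you prefer ethanol for speed, keep it to 10% or less.
4. Restart at your usual dose once weights are back to baseline, injecting two mice and watching them for an hour before doing the rest.

The first dose will probably have caused some recombination, and the injury could itself activate p53. Use fresh animals if you need precise timing or an early reporter baseline. Write exact volumes into the recipe, with a note that the stock should draw up slowly.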